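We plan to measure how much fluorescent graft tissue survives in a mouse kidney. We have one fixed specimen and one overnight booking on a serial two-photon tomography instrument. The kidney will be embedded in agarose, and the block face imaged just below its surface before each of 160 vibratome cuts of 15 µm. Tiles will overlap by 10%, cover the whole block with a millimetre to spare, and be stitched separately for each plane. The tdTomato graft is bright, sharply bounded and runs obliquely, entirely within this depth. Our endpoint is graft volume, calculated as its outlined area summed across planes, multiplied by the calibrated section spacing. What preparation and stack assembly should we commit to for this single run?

The endpoint is a sum of areas multiplied by spacing, so it depends on complete coverage, correct pixel size and correct advance between planes. Sliding one plane sideways changes none of these. Separate stitching might make the oblique graft look jagged, and aligning on anatomy might straighten it, but translation alone preserves its volume. Embedded fiducials would therefore add little, while deformable registration could alter the very areas being measured.

Ten percent overlap should suffice with a calibrated stage. Much less risks gaps, and much more spends the night imaging the same tissue. The spare millimetre protects against clipping, and featureless agarose tiles can sit at their stage coordinates.

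The 160 cuts span 2.4 mm, which contains the graft. Much coarser spacing would eventually miss changes in outline, but at 15 µm the sampling benefit has probably levelled off. Mechanically, this is thin for a vibratome, and poorly supported tissue could cut alternately thick and thin. However, the stage sets the position of each optical plane, so modest unevenness should not matter provided the focus stays beneath it.

Focusing too shallowly would catch knife damage, while going very deep would lose signal in scattering kidney. A bright, sharp graft leaves comfortable room between these limits. Bleaching should be minor because excitation is confined near the focus. The irreversible risk is the kidney loosening from its support, which bonding to the agarose addresses.

I would remove loose fat, embed the kidney in about 4.5 percent oxidised, covalently crosslinked agarose, and run the planned series roughly 30 µm below the face. I would stack the stitched planes in acquisition order at stage coordinates, without fiducials or registration between planes, and use the calibrated advance as spacing. My one precaution is to confirm steady cutting beforehand on an ordinary kidney embedded identically. I am confident this will give a sound volume for the fixed graft.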